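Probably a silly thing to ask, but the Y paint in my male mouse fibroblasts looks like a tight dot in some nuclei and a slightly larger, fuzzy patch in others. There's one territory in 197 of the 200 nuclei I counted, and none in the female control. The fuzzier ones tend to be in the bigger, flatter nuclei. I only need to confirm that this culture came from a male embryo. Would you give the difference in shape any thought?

No, that's normal variation. One Y territory in 197 of 200 nuclei, with a clean female control, confirms that the culture is male. Three exceptions are well within what you'd expect from ordinary hybridization and scoring.

The same territory spreads over a wider area in a big, flat nucleus, so it looks fuzzier. Cell cycle stage adds to that, since larger nuclei are more often in S or G2, when the Y may already have replicated.

Record the count, save an image showing both shapes alongside the female control at the same exposure, and carry on with the culture.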